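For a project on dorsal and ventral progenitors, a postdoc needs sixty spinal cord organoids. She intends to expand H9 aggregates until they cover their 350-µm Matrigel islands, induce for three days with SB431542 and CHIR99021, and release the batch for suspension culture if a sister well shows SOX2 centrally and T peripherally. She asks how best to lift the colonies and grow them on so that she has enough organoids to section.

Her supply of suitable colonies is decided three days before she lifts any. The organoid procedure starts from protruding colonies, and islands that are covered at induction mostly give domes. Her release test would miss the shortage, because domes usually show the same SOX2 and T layout.

She should seed around 250,000 cells per well in 12-well format, refresh the mTeSR1 the next morning, and induce that afternoon, before the cells reach all of the matrix. At least half coverage is a practical target. After three days in neural induction medium with 10 µM SB431542 and 3 µM CHIR99021, changed daily, upward of 90% should protrude, counting both bells and rings. She should verify in confocal side views that the raised tissue sits on a flat base.

She can then detach protruding colonies gently, without enzymes, and keep each in its own low-attachment well for six days in neural induction medium with 20 ng/mL bFGF. I recommend dropping the expansion period and releasing colonies for suspension on the basis of shape.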